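A tool declared specific after a few tests may act on targets that those tests omitted. The OX40-Cre mouse, for example, is used to remove genes from activated and regulatory T cells, but removes them from healthy epidermis too. T cells can then get the blame for skin disease caused by the skin itself.

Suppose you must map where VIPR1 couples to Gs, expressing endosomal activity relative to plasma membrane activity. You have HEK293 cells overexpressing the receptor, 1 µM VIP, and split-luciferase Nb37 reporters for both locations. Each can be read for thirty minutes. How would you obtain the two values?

Both values depend on one tool's exclusivity, and any unrecognised target will inflate them.

| Role | Mouse | Assay |
|---|---|---|
| Trusted tool | OX40-Cre | Nb37 |
| Intended target | T cells | Gs |
| Extra contributor | Epidermis | Gq/11 |
| Means of separation | Marrow transfer | Inhibitor |

The analogy cannot tell you where the excess lies. For VIPR1, it is known to be mainly at the plasma membrane, so uncorrected values would understate the relative endosomal activity.

Remember that Nb37 and KB1691 also report Gq/11-dependent signals, in proportions that vary with receptor and location. For each compartment, pretreat cells for 30 minutes with 1 µM YM-254890 to inhibit Gq/11, alongside DMSO controls. Maintain it during measurement, correct for baseline and vehicle, and form your ratio from the two remaining responses.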